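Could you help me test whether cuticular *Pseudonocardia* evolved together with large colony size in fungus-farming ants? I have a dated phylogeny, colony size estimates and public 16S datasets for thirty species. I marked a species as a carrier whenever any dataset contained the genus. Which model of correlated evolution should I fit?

Public ant reads often come from laboratory colonies or from workers ground up whole. Captive ants can gain cuticular *Pseudonocardia* that their wild counterparts lack, and several lineages carry a nearly identical form in the gut. Your rule counts both as natural cuticular carriage, which could create or hide a correlation under any model. Rebuild that column first.

1. Trace each record's time in captivity, tissue, detection method and number of colonies.
2. Code a species present if cuticles preserved in the field are consistently positive, judging trace reads against blanks and known wild carriers.
3. Code it absent if adequately sampled field cuticles are negative. Report any captive positives as probable laboratory acquisition.
4. Code it unknown if only captive or whole-ant records exist. *Acromyrmex* keeps its native strains for years, but you cannot assume that of other genera.

Then fit a model that accepts missing states, coding sporadic carriers both ways. Compare the answer with one from your original column. If the association depends on captive or whole-ant records, those species need field sampling before you claim it.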